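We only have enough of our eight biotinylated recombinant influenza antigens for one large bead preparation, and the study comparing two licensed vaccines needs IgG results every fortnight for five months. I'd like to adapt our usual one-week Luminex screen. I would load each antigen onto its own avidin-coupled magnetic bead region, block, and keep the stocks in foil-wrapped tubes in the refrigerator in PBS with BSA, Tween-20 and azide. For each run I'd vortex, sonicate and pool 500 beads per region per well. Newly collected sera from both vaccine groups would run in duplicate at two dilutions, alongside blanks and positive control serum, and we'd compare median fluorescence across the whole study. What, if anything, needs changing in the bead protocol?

The fluorescence reports IgG bound to whatever antigen remains recognizable on a bead that day. To compare it across five months, I need the beads to stay the same, and the existing screen only supports one week.

I first wonder about antigen moving between regions. The stocks are separate until each run, and avidin holds biotin very tightly, so I can dismiss that. Foil covers photobleaching, azide covers microbial growth, and vortexing and sonication deal with clumps.

None of those keeps a recombinant protein folded. Over months in liquid, influenza antigens may unfold, lose their oligomeric structure or be clipped, each at its own rate, while the beads still count and classify perfectly. A lower signal would then look just like waning antibody, and IgG against a lost epitope would go unseen. Because sera are tested as collected, bead age tracks study time.

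Would the controls rescue this? Duplicates and dilutions share the same aging beads. Running both vaccine groups together helps within a run, but doesn't make early and late readings comparable. The positive serum could reveal drift, yet cannot reliably correct sera that recognize different epitopes. I don't know that these antigens will decay, but there would be none left to replace them if they did.

Testing all sera at the end would miss the fortnightly deadlines, so I need to slow the aging itself. Freezing should do that, although it could harm the beads or an antigen. Unlike five-month stability, that damage can be checked within the week the beads are already trusted.

I would make the one preparation and store each region separately at −80°C in single-use aliquots with a cryoprotectant such as trehalose, thawing and pooling on each assay day. Before freezing the bulk, I would compare a small frozen and thawed portion with fresh beads for recovery, classification and binding on all eight antigens. I would also freeze the positive serum in single-use aliquots, so that every run has a stable reference for any remaining drift.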